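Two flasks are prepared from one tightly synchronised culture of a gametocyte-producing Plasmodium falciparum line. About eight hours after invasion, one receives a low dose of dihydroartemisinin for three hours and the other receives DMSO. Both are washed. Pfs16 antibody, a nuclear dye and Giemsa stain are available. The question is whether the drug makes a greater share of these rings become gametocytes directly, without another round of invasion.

Let c be the fraction of parasites that convert, and let m be the fraction of the remainder that display Pfs16 anyway. Staining measures approximately c + (1 − c)m. The drug may raise m, so greater positivity cannot establish greater c. DMSO controls reveal nothing about drug-induced m, and selecting single nuclei retains stalled asexual cells. The size of m is poorly known, so we need an observation independent of it.

Development supplies one. Call treatment day 0, and add N-acetylglucosamine after washing to stop multiplication. Measure each flask's parasitaemia, P, on day 1 before rupture. On day 4, count unmistakable D-shaped or elongated gametocytes per red cell, G, by Giemsa.

If a fraction s of converts survives and becomes recognisable, G = Pcs. Thus 100 × G/P estimates percentage conversion when s is near one. This calls for a dose that most parasites survive in parallel unblocked culture, and later smears of both flasks to detect delay. Report G too, since lowering P raises the quotient.

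Claim induction when this developmental measure supports it. A rise confined to staining demonstrates only marker positivity.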